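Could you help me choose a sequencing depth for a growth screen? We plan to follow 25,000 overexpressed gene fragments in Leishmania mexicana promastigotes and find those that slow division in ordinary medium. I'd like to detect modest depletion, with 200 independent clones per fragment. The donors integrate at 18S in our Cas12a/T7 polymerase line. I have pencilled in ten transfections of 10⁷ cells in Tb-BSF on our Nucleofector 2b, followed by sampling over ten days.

Fix the founder count before choosing depth. Your plan gives only two or three clones per fragment, and extra reads cannot repair that.

Keep Cas12a cutting, but switch to the Lonza Basic Parasite Nucleofector kit, which is around twenty times more efficient than Tb-BSF. Pulse five kit cuvettes on X-001, each holding 10⁸ cells in kit reagent with 10 µg of linearized donor and 10 µg of crRNA template, totalling 120 µL. Expect about five million founders, but verify this thinly replicated rate by limiting dilution. Then budget several hundred reads per fragment per sample.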